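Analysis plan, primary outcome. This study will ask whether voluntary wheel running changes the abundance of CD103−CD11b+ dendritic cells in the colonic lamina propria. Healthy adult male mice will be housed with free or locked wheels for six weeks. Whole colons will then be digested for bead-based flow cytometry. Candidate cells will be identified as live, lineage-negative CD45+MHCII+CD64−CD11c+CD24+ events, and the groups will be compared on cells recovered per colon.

The panel will include CD14 and CD26, jointly applied to the CD103−CD11b+ gate. We anticipate that approximately 30% will be CD14+, combining CD26+ dendritic cells with CD26− atypical macrophages. Because the latter express none of CD64, F4/80, CD88 or CX3CR1, CD64 exclusion alone would inflate the outcome. CD14 exclusion alone would understate it by omitting authentic dendritic cells. The outcome is therefore defined as parent count × (CD14−CD26+ fraction + CD14+CD26+ fraction), using each animal's own fractions. CD14+CD26− macrophages will be tabulated separately.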